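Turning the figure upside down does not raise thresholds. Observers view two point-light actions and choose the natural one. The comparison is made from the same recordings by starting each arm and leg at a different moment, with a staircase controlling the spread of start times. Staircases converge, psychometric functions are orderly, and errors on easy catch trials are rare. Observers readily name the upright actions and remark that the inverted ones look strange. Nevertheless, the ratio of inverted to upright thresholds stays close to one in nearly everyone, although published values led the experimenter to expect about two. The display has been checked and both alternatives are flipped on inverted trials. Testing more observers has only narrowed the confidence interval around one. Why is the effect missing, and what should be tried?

Most likely, it's because the foil keeps each limb intact. Both alternatives probably still look human, so inversion degrades them similarly and thresholds barely move.

Desynchronise the joints within each limb instead, so only the target looks human. Draw three time offsets, assign them to every limb's three joints in a fresh random order, and staircase their spread separately for each orientation. Upright thresholds should fall, bringing the ratio nearer two. That may depend on your display, so pilot it against whole-limb shifts, showing three limbs throughout so both schemes use the same offsets.

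If the ratio stays at one, observers may be judging synchrony, which survives inversion. Give each dot a random fixed displacement in both alternatives, destroying the body but keeping the timing. Similar thresholds in a few observers would show that the body is unnecessary, so match the foils on synchrony. Also check for looping jumps by showing single limbs from your original stimuli, and fix any by cutting from longer recordings.

Failing that, use facing-direction judgements in scrambled-walker noise, which usually give a robust inversion effect.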